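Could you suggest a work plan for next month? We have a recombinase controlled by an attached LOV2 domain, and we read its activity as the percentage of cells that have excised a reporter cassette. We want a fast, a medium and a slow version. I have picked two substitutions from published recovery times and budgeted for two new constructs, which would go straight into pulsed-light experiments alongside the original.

Widen the panel to several substitutions in each direction, and budget for losing many of them. Both fast and slow mutations can spoil caging, possibly because the same residues stabilize the dark fold. Increased background is the better starting assumption. This rests on limited evidence, with mixed experience elsewhere, so begin by testing it.

In the first round, split every strain, including the original, into lit and unlit cultures of identical age and temperature. Excised cassettes never return, so leak builds throughout growth. Determine maximal conversion as well. Tabulate the unlit fraction beside (light − dark)/(ceiling − dark), and advance only variants that stay quiet in darkness and respond to light.

In the second round, cross 10-second and 60-second periods with illuminated fractions from 10% to 50%. Altered deactivation shows up most during long gaps and fades as they close, which separates it from altered enzyme strength.

Assign the labels fast and slow only then. Widely separated published lifetimes may produce fusions that differ only modestly.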